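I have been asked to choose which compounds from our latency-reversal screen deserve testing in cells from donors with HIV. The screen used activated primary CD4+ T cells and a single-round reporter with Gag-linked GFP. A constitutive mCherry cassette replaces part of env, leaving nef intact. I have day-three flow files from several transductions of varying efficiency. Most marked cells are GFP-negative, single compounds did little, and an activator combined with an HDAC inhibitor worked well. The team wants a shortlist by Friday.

Retest with a reporter whose cassette lies downstream of the second tat and rev coding exons before dropping any compound. That will be my advice, even though it costs us Nef. Our cassette sits in the tat/rev intron, where it can cut those transcripts by well over tenfold. Too little Tat weakens transcription, and too little Rev keeps the Gag-GFP message in the nucleus. Useful drugs could therefore look inert. The successful combination does not reassure me, because such cocktails can largely override a Tat shortage.

I will proceed in this order.

1. I will obtain a reporter with the cassette near the env/nef junction and a separate inactivating env deletion. Its splice sites, Rev response element, polypurine tract and 3′ LTR must be intact.
2. I will transfect both reporters alongside their parent, measure spliced tat/rev relative to gag by RT-qPCR, and then measure tat and rev individually. Downstream insertion can disturb their balance too.
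3. I will run a dose series and plot double-positive cells over all mCherry-positive cells against total infection. Activity rises with inoculum, probably because extra proviruses add Tat, so our uneven transductions are not directly comparable. I will compare overlapping ranges by Deming regression, since both axes are noisy.
4. I will follow the cultures beyond day five, as many cells that are silent on day three may turn on unaided.
5. I will supply Tat and Rev separately. If they are limiting, Tat should raise the active fraction and flatten its dose dependence, while Rev should mainly restore GFP after stimulation.

The evidence covers few constructs, and other groups' findings are mixed, so ours needs its own test. Low tat/rev RNA together with a weak PMA/ionomycin response would point to a defect. Friday's shortlist will be provisional, with the negatives marked as unresolved.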